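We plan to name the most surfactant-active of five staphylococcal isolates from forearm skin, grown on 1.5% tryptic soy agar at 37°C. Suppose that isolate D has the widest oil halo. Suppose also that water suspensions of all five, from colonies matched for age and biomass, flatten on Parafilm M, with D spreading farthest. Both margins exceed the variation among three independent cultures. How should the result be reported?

The analysis will order the isolates by mean halo size and name D as the most active. Choosing by halo can mislead when extracts are unmeasured, since on this agar an S. aureus strain can have a narrower halo than S. epidermidis and still give the stronger extract. Here, replicated drop measurements on the same panel, with age and biomass matched, also favor D, so no further assay is needed. We will tabulate both measurements with their variation and report D as first by both oil halo and drop spreading.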